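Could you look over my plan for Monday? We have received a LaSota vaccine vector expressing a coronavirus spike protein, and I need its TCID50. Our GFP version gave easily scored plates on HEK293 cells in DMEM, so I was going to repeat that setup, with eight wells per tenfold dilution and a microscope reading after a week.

Use adherent Vero cells in serum-free VP-SFM instead, with 1 µg/mL TPCK-trypsin in both virus and mock wells. On days 4 and 7, score aggregates of rounded cells or monolayer disruption that the mocks lack. Visibility depends on construct and medium, so your GFP plates cannot vouch for the spike vector. On HEK293 it may round only scattered cells, and every positive well you miss cuts the titer by about a quarter. DF-1 may show nothing at all. The evidence is limited, so confirm the choice by titrating your spike stock side by side in triplicate.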